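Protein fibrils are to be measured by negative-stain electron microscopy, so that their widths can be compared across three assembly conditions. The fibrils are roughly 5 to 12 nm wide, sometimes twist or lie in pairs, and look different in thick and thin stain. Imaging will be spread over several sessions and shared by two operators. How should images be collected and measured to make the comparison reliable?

Use one fixed protocol, measure blind, and treat independent assemblies as your replicates, with at least three per condition.

- Have both operators image every condition in each session, using coded grids in random order.
- Standardise glow discharge and staining, for example with 2% uranyl acetate. Fix calibrated sampling at about 0.2 to 0.3 nm per pixel and defocus near 1 µm.
- Sample systematically across at least five squares on two grids, accepting only intermediate, even stain. Tobacco mosaic virus (18 nm wide) makes a useful internal standard.
- Measure about 100 fibrils per preparation in Fiji, using perpendicular profiles averaged over 20 nm and half-contrast edges. Score pairs separately, and record maximum width, minimum width and crossover spacing for twisted fibrils.

Have both operators measure a shared subset, then compare conditions with a mixed model accounting for preparation, session and operator. Confirm differences below about 1 nm by cryo-EM.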